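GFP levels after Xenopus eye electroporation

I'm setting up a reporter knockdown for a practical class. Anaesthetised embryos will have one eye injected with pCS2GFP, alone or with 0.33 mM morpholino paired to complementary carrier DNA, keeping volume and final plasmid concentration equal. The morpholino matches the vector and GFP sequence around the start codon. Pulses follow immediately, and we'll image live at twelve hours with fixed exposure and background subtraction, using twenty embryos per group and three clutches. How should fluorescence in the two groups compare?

I start from the fact that electroporation was developed for charged molecules such as DNA, which the field drives towards permeabilised cells. A morpholino is neutral, so it would be delivered poorly alone. Here the paired carrier supplies the charge, and plasmid and morpholino should enter largely the same cells. The carrier must then release it, but such carriers are designed for that, and DNA is degraded in cells while the morpholino persists.

The target spans the reporter's start codon, which suits a translation blocker. At a typical plasmid concentration, I estimate roughly a thousand morpholinos per plasmid. They also arrive before any GFP is made, so there is no existing protein to wait out.

Could the mixture dim the eye through poorer delivery, cell death or general inhibition of translation? Those effects would have to remove most of the expression to rival the specific block. With equal plasmid and volume, a small local dose and only twelve hours of exposure, I think that is unlikely, although the extra DNA could alter uptake modestly. A control morpholino with its own carrier, or a co-delivered red reporter lacking the target sequence, would demonstrate specificity to the class.

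I expect clear GFP in the plasmid-only eyes at twelve hours and markedly weaker fluorescence in the morpholino group, mainly through specific inhibition of translation. Some residual green cells and variation between embryos would be normal.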